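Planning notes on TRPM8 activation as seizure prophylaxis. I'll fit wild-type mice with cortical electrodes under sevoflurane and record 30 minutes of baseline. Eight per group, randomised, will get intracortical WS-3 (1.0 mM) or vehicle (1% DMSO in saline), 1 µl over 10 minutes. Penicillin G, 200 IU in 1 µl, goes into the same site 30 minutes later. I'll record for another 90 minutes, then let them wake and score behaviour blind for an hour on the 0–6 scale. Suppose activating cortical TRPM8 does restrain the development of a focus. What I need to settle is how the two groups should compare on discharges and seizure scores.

Let's go through what touches this cortex. Both groups get electrodes, needle injury, saline, 1% DMSO and penicillin, so those shouldn't separate them. Sevoflurane does more than keep the mice still, because it enhances inhibition and can damp discharges. It would have to nearly silence the controls to hide protection, though, and a strong local penicillin dose should still produce spikes under steady, moderate anaesthesia. It also clears quickly on waking, leaving most of the scoring hour informative.

Now we add WS-3. At 1 mM it is roughly a few hundred times its half-maximal concentration at TRPM8, so could it act elsewhere? Possibly near the tip, but we deliver only 1 nmol, which spreads and dilutes before penicillin arrives. Any off-target suppression would also push in the predicted direction. We would need a knockout or antagonist to prove the mechanism, but here we are assuming TRPM8 is protective.

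Could the drug instead disappear during the wait? We have roughly eight halvings in hand before reaching half-maximal activation, so useful activity at induction is plausible. It needn't persist throughout scoring, because restraining the focus as it forms can leave it weaker later.

We should therefore expect the WS-3 group to develop fewer or smaller discharges, with lower epileptiform power and possibly later onset, followed by lower seizure scores than the vehicle group. The difference should be clearest during recording and may narrow by the behavioural hour, two to three hours after dosing. We can predict that direction, but not its size or complete protection.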